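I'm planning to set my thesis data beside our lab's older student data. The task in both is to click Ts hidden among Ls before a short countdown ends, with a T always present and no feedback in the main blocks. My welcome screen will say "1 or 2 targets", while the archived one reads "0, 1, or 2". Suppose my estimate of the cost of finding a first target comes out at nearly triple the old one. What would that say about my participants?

I couldn't conclude that they were worse at finding second targets. My estimate is the lone easy hit rate times the lone hard hit rate, minus the rate of finding both. Raising that product enlarges it just as surely as losing pairs does.

And a higher product is what I should expect. Students assured of a target stay with a fruitless search longer and pick up more lone Ts, while their success on pairs is much the same. That can be enough for a tripling.

So I'll unpack both datasets first. If my baseline is higher and pair accuracy matches, I'll report better lone-target detection. If pair accuracy has fallen, I have something further to explain.

I'd suspect the welcome screen, but an archive comparison can't prove that, since the project and recruitment period change too. Randomly assigning the two screens on identical displays would settle the cause, though not which estimate is truer.

I'll quote both instructions, tabulate the components, and use one wording across all my own comparison groups.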